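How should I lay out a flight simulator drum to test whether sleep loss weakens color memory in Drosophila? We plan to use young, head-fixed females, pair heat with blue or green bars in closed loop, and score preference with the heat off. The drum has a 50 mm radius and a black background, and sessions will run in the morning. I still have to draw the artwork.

Best answer: With the head fixed, your drawing decides which band of the eye receives the cue. A cue that an animal can distinguish in many positions isn't necessarily remembered in all of them, so visibility is an unreliable guide to placement.

In this assay, the useful position is known from experience, and nobody knows why it works. If you draw the bars at eye level or lower, rested flies may tell the colors apart and dodge the heat, yet show almost no memory. Sleep loss would then have nothing to reduce, and you could wrongly call it harmless.

On black, center color bars about 20° above the eye's equator. Draw four alternating bars, 40° wide and 20° high, with centers 90° apart. In your drum, their edges belong 8.8 and 28.9 mm above the eye. Level each head under a scaled eyepiece, holding the clamp as it sits in the rig, because upward pitch subtracts from the elevation seen in front. Then confirm that rested flies show heat-off memory before depriving any of sleep.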